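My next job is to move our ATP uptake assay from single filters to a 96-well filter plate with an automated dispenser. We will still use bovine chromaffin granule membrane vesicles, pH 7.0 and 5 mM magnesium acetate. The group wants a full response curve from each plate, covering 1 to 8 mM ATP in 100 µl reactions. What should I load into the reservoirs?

I can't put all the KCl in the common diluent. These vesicles take up ATP best at about 5 mM chloride when ATP is 1 mM, and at about 20 mM when it is 8 mM. Uniform chloride would build that moving optimum into every plate's curve.

Because the relationship is nearly linear, two reservoirs will do. In final concentrations, one will supply 1 mM ATP, 5 mM KCl and 15 mM potassium gluconate. The other will supply 8 mM ATP and 20 mM KCl. Blending them raises ATP and chloride together while balancing the added salt.

Both get the same magnesium and 0.5 mM creatine phosphate. Creatine kinase scales from 10 units per 0.5 ml to 2 units per well. Each blend also needs blank wells with 1 µM concanamycin B.

I mustn't leave PBS in the dispensing lines, since phosphate and excess chloride both suppress uptake. Sulfate and phosphoenolpyruvate inhibit it as well and stay off the deck. I'll prime with chloride-free assay buffer and program the two-reservoir gradient.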